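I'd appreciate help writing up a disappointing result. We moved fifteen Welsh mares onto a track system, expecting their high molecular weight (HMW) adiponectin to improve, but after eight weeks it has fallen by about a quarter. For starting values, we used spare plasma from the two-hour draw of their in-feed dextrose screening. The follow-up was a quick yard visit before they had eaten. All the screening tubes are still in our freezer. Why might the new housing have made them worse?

Your starting values were produced under a glucose load, which can raise HMW adiponectin by as much as half in a typical group. Your follow-up values had no such boost, so unchanged mares could appear to lose a quarter.

Assay the screening tubes taken before the dextrose, checking that feed had been withheld for three hours or more on both dates. Subtract each mare's new starting value from her follow-up value and run a Wilcoxon signed-rank test. Responses vary too much to rescale the old numbers. Interpret a decline only if it persists between resting samples.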